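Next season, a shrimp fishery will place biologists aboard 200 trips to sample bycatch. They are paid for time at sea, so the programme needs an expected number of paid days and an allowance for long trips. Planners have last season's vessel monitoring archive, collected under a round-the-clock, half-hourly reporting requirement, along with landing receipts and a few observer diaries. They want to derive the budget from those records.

For representative trips, expected paid time is 200 times the mean duration, so the budget depends on where tracks are cut.

Consider trips lasting A and B, separated by a stay P. If the unit is silent throughout the stay, port polygons yield one trip of A + P + B. This adds dock time and removes a trip, inflating both the mean and the upper tail. Mandatory reporting can still leave around one trip in eight without an in-port record at one end. Flagging does not recover A or B, and cutting mid-gap shares P between them.

However, a gap G containing a call consists of travel in, the stay and travel out. With bracketing distances to port d1 and d2 and transit speed v, G = d1/v + P + d2/v. Therefore P = G − (d1 + d2)/v, which leads to this procedure.

1. Tabulate gaps by location. Polygons suffice if those near ports are negligible. Remove positions implying over 14 knots.

2. Mark provisional boundaries at a zone around each port, using 10 nautical miles unless fishing or passing traffic demands less.

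3. Split gaps where the vessel disappears inbound, reappears outbound and P permits a stop. Near exposed ports, check speed too. The test is only a starting point, so tune it per port on known trips.

4. Corroborate with receipts by vessel, date and area. If the stated port is unreachable, use the one nearest the last position.

5. Extend trips to the dock. Add distance divided by speed for small zones, or mean gap-free transit time, by port and direction, for large ones. Otherwise a 10-mile zone loses roughly an hour and a half at each end.

6. Discard fragments of about four records or fewer. Trips under about 200 minutes cannot be timed reliably.

7. Compare with the diaries, allowing about an hour, and inspect long trips containing gaps over four hours.

Multiply the corrected mean in days by 200, and base the allowance on the corrected spread.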